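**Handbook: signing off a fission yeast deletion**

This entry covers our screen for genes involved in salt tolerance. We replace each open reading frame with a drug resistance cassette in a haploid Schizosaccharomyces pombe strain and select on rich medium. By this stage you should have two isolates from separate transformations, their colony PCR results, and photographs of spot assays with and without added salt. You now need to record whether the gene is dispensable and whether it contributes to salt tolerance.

Agreement between isolates can mislead when the parent is a heterozygous diploid. There, editing or selection for survival can leave every null homozygous across much of a chromosome, so genomes must be compared with the parent and control edits. Our parent is haploid and has no heterozygosity to lose. Skip that analysis and use the ordinary checks.

1. **Confirm both cassette junctions.** Pair a cassette primer with one outside each homology arm, because drug resistance alone can come from integration elsewhere.
2. **Confirm that the coding region is absent.** Internal primers should give a product from the parent and none from the isolates. Amplify an unrelated locus too, so that poor template cannot pass for a deletion.
3. **Log the attempts and the correct clones recovered.** Unusually scarce deletions, or fast colonies emerging from a sick streak, can signal suppressors or extra chromosomal material. Haploids remain subject to both, so investigate if you see these signs.
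4. **Repeat the spot assay from fresh cultures.** Match cell densities and spot tenfold dilutions of the parent and both isolates on the same plates. The plate without added salt distinguishes salt sensitivity from generally poor growth.
5. **Compare the isolates.** They are unlikely to share an accidental mutation, so matching behavior supports the deletion as the cause. If they disagree, backcross them and see whether the phenotype follows the cassette.
6. **Put the gene back before assigning a function.** Compare it with an empty vector in the same isolate, since rescue ties the defect to the missing gene.
7. **Record the conclusion and freeze both isolates.** If verified deletions arose readily and behave alike, enter the gene as nonessential. State the medium and temperature, because dispensability depends on conditions. Enter a role in salt tolerance if the sensitivity repeats and is rescued.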